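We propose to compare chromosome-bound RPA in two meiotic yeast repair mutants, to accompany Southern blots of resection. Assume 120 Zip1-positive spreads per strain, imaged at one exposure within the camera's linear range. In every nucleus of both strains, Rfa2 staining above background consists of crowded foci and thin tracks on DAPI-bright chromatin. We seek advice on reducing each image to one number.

Reviewer's comment: The natural choice is summed nuclear intensity. Like any aggregate figure, it overstates its target when other material contributes. In yeast spreads that material can be large RPA clumps in DAPI-poor regions. They arise even in resection-defective rad50S cells and are commoner at low Red1 dosage, so where present they must be scored apart from chromosomal signal.

That error requires some RPA to lie in such clumps, and the staining specified here is entirely in foci and tracks on chromatin, in both strains. The nuclear total and the chromosomal signal are therefore the same quantity. Outline each spread, sum its Rfa2 intensity and subtract the area multiplied by background per pixel. Compare those values between strains and present them beside the planned blots.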